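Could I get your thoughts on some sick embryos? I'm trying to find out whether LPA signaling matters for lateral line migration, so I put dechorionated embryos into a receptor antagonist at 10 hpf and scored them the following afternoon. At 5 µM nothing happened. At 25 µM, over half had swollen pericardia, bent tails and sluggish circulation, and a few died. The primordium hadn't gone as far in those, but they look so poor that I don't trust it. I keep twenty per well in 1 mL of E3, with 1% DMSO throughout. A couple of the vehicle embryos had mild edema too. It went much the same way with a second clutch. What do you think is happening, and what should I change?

My best bet is general toxicity at 25 µM, and you're right to distrust the result, since sick, delayed embryos have lagging primordia. Early LPA blockade may also disturb development, while the vehicle edema suggests added stress from DMSO, crowding or handling.

For the next run, I'd change these things:

- Start at 20 to 22 hpf, as migration begins, to spare earlier development.
- Try 5, 10, 15 and 25 µM, checking for precipitate.
- Keep DMSO equal throughout at 0.1 to 0.2%, with ten embryos in 2 to 3 mL. Add an E3-only group, where continued edema would point to dechorionation damage or the medium.
- Score primordium position by somite at the start and six to eight hours later, recording health in every embryo. Stage by head angle and pigment, because prim staging depends on the very thing you're measuring.

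A slowed primordium in normally staged embryos with good circulation would be convincing, especially if it recovers after washout. If it only lags in sick embryos, this compound can't answer your question. In either case, follow up with a chemically unrelated antagonist or F0 CRISPR against the receptor.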